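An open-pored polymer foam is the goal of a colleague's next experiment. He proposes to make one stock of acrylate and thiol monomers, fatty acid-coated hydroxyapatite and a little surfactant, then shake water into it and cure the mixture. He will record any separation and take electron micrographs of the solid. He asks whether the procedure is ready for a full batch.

The surfactant should come out of that stock. Premixing is convenient, but preliminary observations with these materials are that it yields no stable emulsion. Moving the surfactant to the very end leaves closed pores, on similarly slight evidence.

He should disperse the particles in monomer, divide the water into three portions, and shake in two of them separately. The surfactant, thinned with its own mass of thiol, goes in next, followed by the last water and more shaking. This produces a stable emulsion whose pores connect, provided the particle load is moderate. With 2.5 wt% surfactant, 8.5 wt% particles gives modest interconnection, whereas 12 wt% gives closed pores.

Because laboratories do not all get the same result, he should run this order at small scale beside surfactant-first and surfactant-last versions, with dose, dilution and mixing held constant. Every stable batch needs imaging, since stability does not prove that windows formed. If none holds, he should revisit the coating and mixer. The full batch should wait, and then follow the simplest order that proves both stable and open.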